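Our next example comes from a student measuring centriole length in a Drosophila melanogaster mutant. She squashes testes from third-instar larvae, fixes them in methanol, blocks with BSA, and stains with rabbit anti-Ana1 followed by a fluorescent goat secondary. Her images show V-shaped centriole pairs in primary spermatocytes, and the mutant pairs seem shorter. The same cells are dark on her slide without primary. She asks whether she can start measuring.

Yes, she should measure the images she has and keep her goat secondary. Think about when that reagent would worry us. In mature fly sperm, most goat and donkey IgG conjugates bind at the base of the nucleus, on or next to the centriole, without any primary to guide them. For those cells we would turn to chicken IgY or an alpaca nanobody, and we would insist on a background control made from mature sperm.

But what did she dissect? Larval testes have no mature sperm yet. She is measuring spermatocytes, where that binding has not been seen, and her blank control comes from the very stage she is studying. Replacing the reagent would gain her nothing.

So she proceeds in the ordinary way. She codes the files to hide the genotypes and picks cells of matching maturity, since these centrioles lengthen as the spermatocyte grows. She traces each arm of the V through the image stack, averages the lengths for each larva, and compares mutant with control using animals as her replicates.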